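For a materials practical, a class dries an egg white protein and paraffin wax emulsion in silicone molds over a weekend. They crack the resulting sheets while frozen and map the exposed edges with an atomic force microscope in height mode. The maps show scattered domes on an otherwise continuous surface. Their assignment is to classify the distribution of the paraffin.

**Do the maps establish dispersion?**

They do not. Like electron micrographs of fractures, height maps show relief, so adjoining waxy and protein-rich regions can appear seamless.

**What should the class do next?**

They should remake the sheets with paraffin dyed with Sudan III and examine cross-sections by light microscopy against a paraffin-free control. They should also image both faces for deposits, because wax can gather against the mold too.

**How should they decide?**

Colored bands alongside internal globules indicate partial stratification. Color throughout the depth, supported by both surface checks, justifies calling the paraffin dispersed.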